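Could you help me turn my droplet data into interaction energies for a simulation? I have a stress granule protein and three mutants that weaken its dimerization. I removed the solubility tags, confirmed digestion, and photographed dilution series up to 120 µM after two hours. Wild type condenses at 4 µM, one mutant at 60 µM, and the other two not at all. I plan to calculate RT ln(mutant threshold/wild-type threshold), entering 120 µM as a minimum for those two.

Hold off on the calculation, because those inputs may reflect how quickly droplets appear. Weakened constructs can sit clear for 10–12 hours after digestion at concentrations where they will ultimately condense. Your 60 µM could be much too high, and 120 µM is not a valid minimum. The simulation would mistake a delay for lost interaction energy.

1. Remake all four series, concentrating the tagged mutants to reach 300 µM or more where feasible.
2. Seal each chamber as soon as protease is in, fix the temperature, and verify digestion separately.
3. Most importantly, score everything at a single time of 12 hours or longer, chosen to suit the slowest mutant.
4. Since that duration is only a starting estimate, recheck at 24 hours and continue while any threshold is falling. Exclude fibrils and aggregates.
5. Bracket each threshold between adjacent clear and droplet-containing wells, recording time, temperature and buffer.

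Your formula assumes equilibrium. Before using it, confirm that supernatant concentrations have stopped changing and are independent of total protein. Then carry the brackets through as energy ranges.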